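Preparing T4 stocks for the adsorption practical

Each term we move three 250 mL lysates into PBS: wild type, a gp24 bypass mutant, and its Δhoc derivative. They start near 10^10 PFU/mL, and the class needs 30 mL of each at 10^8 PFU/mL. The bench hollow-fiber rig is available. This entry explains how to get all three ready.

The third strain lacks gp24 and Hoc together, so pumping may inactivate it even though the membrane retains it.

1. Exchange this strain on gravity-fed Sepharose 4B in PBS, collecting the void peak. This avoids recirculation.
2. Skip concentration, because 1 mL of lysate holds about three times the class requirement before losses.
3. Pilot any mutant before using the rig, since evidence is scant and no pressure is known to be safe. Run an aliquot beside wild type at the intended pressure, flow and pass count, and hold an unpumped PBS control.
4. Titer the input, exchanged sample, concentrate and permeate in replicate that day. Divide each stage's titer × volume by the input's titer × volume, because shrinking volume conceals losses.
5. Check the permeate for leakage, a rinse for holdup and the control for decay. Leftover loss unique to the mutant suggests mechanical injury.
6. Approve the rig only after repeated adequate yields, as one run can mislead.
7. Refrigerate at neutral pH and retiter before class, because bypass stocks can decline.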